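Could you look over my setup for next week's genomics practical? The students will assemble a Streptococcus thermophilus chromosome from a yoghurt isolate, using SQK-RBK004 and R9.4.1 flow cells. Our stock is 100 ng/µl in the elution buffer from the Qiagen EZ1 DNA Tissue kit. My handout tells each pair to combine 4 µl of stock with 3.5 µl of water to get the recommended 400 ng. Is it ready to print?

EZ1 eluate reportedly inhibits rapid barcoding once a reaction contains more than 2 µl, so your 4 µl could leave students with fewer reads. Change the handout to 2 µl of stock and 5.5 µl of nuclease-free water. That supplies only 200 ng, but bacterial chromosomes can close from around 125 ng, so dilution should suffice without cleanup. Neither the threshold nor the suspected culprit, sodium azide, is confirmed. To check, have pairs give separate barcodes to 2, 3 and 4 µl inputs and to bead-cleaned DNA in water.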